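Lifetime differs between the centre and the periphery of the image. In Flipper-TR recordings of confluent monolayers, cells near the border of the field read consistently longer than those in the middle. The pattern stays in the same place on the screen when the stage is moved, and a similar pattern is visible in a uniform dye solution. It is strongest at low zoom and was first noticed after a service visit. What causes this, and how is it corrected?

This is an instrument artefact, most likely a timing offset that varies with scan angle after realignment. Pile-up is the alternative, because a brighter centre reads shorter.

1. Image the dye solution again at a tenth of the count rate. If the pattern fades, it is pile-up, so reduce the laser power.
2. If it persists, compare the rising edges of centre and border decays. A shift confirms a timing offset. Fit with a local instrument response shift, or subtract a dye reference map from mean arrival times, using identical zoom, objective and scan settings.
3. Send the dye images to the engineer and request a check of scanner and pinhole alignment.

Meanwhile, zoom in and keep cells central. Recordings since the service can be corrected if the map is stable.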